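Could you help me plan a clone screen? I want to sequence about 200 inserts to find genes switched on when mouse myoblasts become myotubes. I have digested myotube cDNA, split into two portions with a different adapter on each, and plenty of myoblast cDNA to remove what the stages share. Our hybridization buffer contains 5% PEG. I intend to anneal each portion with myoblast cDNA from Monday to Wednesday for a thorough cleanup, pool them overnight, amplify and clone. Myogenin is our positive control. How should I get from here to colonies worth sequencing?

Make one change before you prepare any plates: raise the polyethylene glycol (PEG) to 15% when you pool on Wednesday. If it stays at 5%, a first incubation beyond roughly 18 hours can leave you nothing to clone.

Only duplexes with a different adapter at each end amplify exponentially, and these form after pooling, from strands that are still single. Two days of annealing improves subtraction, but leaves those strands so scarce that pairing has almost stopped. Pooling in the same buffer does not speed it up. More PEG does, by raising their effective concentration. Fresh myoblast cDNA brings no adapters, and extra PCR cycles are an unreliable rescue.

1. In separate tubes, mix 10 ng of each adapter-ligated myotube portion with 600 ng of myoblast cDNA in 5 µl of buffer containing 5% PEG 6000–8000.
2. Cover with oil, denature, and hold at 68 °C for about 45 hours.
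3. Pool without denaturing again. Add PEG stock equal to the pooled volume × (target − current)/(stock − target). Your 10 µl needs 2.5 µl of 55% stock.
4. Hybridize for 24 more hours, dilute, fill in the ends and run nested suppression PCR.
5. Confirm product on a gel, then compare it with the starting cDNA by qPCR. Myogenin should rise, while several abundant and rare shared transcripts should settle at similarly low, detectable levels.
6. Clone the best-enriched product that amplifies reliably, and pick your colonies from that.

These timings rest on limited evidence, so set up 8-, 18- and 45-hour first incubations, each with and without the addition. If you cannot add PEG, use about 8 hours and expect more shared genes among your clones. Either way, modestly induced genes will probably be enriched less than those that switch fully on.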